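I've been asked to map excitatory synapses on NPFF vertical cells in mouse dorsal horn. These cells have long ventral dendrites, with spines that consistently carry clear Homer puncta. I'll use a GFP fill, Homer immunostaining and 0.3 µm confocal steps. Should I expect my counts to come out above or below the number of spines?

I'm letting a stain stand for a structure, and how well that works can depend on the cell. On dorsal horn GRPR neurons, for unknown reasons, many synapses barely stain for Homer despite bright neighbours and normal Homer1 mRNA. Counts there run low, so those cells need Cre-dependent PSD95-tagRFP alongside the fill.

That error requires poorly stained synapses on the very cells being counted, and it shows as apparently empty spines. My cells' own spines stain consistently, which is the evidence that makes Homer a reasonable marker.

I therefore expect roughly one punctum per spine, with shaft synapses taking the total above the spine count. I'll stain for Homer and count as planned.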